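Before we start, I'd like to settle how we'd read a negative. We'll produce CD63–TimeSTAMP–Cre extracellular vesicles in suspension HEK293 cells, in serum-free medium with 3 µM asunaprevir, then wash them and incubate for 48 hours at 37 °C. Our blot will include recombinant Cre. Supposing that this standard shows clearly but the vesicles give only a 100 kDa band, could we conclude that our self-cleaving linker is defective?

Poor transfer or detection of free Cre would be the obvious doubt, and a clear standard disposes of it. The difficulty is that you'd be judging an enzyme only after inhibiting it and moving it into an isolated compartment. Sound enzymes can remain inactive after such a history, so silence there can't distinguish them from broken ones.

A working TimeSTAMP linker gives just the blot you describe. When these vesicles are produced in asunaprevir, almost no Cre is released, even with washing and several days' incubation. Drug retention is one unproven possibility, and the cause isn't known. You could end up discarding a good plasmid.

The fair test, which is also the way to obtain free Cre, is to omit asunaprevir from transfection to final purification. Cleavage appears to be gradual enough that loading still takes place. Harvest at around 48 hours and skip the incubation, as the proportion cleaved doesn't rise after isolation. Blot cell lysates and equal numbers of vesicles beside your treated sample. A 38 kDa band in the untreated material would clear the linker, and only its absence from untreated lysate too should send you back to the construct.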